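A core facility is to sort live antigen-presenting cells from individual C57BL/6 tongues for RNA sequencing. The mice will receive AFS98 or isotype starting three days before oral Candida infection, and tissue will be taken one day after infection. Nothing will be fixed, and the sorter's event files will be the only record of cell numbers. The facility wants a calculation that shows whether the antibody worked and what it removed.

Start with what the sorter records. Events in a gate equal the cells recovered from the tongue multiplied by the fraction sampled. To measure that fraction, add counting beads to a known share of each digest and record it separately:

N = gated events × (beads added ÷ beads recorded) ÷ share of digest used.

The live CD45⁺CD11c⁺MHCII⁺ gate is chiefly the sum of three populations:

Total ≈ L + R + M.

Here L stands for Langerin⁺ dendritic cells, R for Langerin⁻ residents and M for Langerin⁻ recruits. Four days of CSF1R blockade depletes L in the infected tongue, while R + M shows no clear decline. A conventional macrophage count can therefore make an effective antibody look inactive. Nor does a steady sum establish that R is steady, since recruits might conceal a loss. Percentages add confusion, because removing L raises everyone else's share. Each term needs its own absolute count.

First, separate L using surface EpCAM, which can replace Langerin for sorting, and plot it against CD11b. Do not use CD64 to identify macrophages, as Langerin⁺ cells in uninfected tongues are also CD64-high.

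Second, within each EpCAM⁻ subset, estimate R from Ly6C⁻CCR2⁻ events and M from Ly6C⁺CCR2⁺ events. Convert everything to cells per tongue.

Third, calculate for each population:

Fraction remaining = mean N in infected antibody-treated mice ÷ mean N in infected isotype-treated mice.

The denominator must come from infected animals because infection itself lowers L and raises M.

Fourth, calculate the corresponding resident ratio in uninfected mice with and without antibody. Recruits can lose Ly6C and CCR2 and be counted as R, and these groups show residents without the infection-driven influx.

Finally, take the fall in L as evidence that dosing worked. If R also falls, label the sequencing samples as broadly depleted. If R holds, label them as selectively depleted of Langerin⁺ cells within this gate.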